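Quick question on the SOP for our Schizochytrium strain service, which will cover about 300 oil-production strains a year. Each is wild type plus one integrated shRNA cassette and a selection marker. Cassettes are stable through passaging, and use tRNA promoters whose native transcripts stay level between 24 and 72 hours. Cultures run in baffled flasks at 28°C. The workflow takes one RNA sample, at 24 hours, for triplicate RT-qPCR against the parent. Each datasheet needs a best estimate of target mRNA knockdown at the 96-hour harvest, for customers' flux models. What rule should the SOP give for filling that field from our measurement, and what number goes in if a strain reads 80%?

Using one early reading to stand for later knockdown makes sense in continuously growing cells with an integrated hairpin. It works because the cassette stays, the hairpin keeps being made, and the cell's physiology changes little. We need to see how much of that holds in an oil-production flask.

Your cassettes are stable, so loss of the construct is no concern, and division will not dilute away a hairpin that is continually replaced. The promoter evidence is weaker than it looks, though. Mature tRNAs are long-lived, so their abundance can stay level while new transcription falls. That evidence also stops at 72 hours and says nothing about the proteins that process the hairpin and cut the target.

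Physiology is the larger difference. At 24 hours Schizochytrium is typically growing, whereas by 96 hours an oil-producing culture has usually exhausted its nitrogen and is storing lipid. Starvation tends to reduce both tRNA transcription and protein synthesis. Guide RNAs already loaded can persist in cells that have stopped dividing, so I would expect substantial silencing to remain. Some targets could even be silenced more strongly, but weakening seems more likely overall. Triplicate qPCR improves the precision of the early reading without addressing this drift.

Because the field asks for a best estimate, it should reflect that likely direction. Your facts do not fix the size, and keeping three quarters of the early effect is my judgement.

Have the SOP multiply the 24-hour percentage knockdown by 0.75, so a strain reading 80% is entered as 60%. Label it as an uncalibrated 96-hour projection, with the measured 24-hour value beside it. Fading is a risk that has not been demonstrated in your strains, and I am moderately confident of its direction but unsure of its size.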